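Can the customary setting hide the best performer?

It can in medaka eggs injected with DNA to make protein. In the cytoplasm, the usual target, two constructs look equal. In the yolk, one far outproduces the other, possibly because it is very active in the layer around the yolk.

It can also in mass spectrometry, where collisions split peptides for detection. Certain highly charged peptides give weak fragments at the standard energy and strong ones well below it, probably because a spare proton makes them easy to break.

Candidates peak in different places, so no single setting is neutral.

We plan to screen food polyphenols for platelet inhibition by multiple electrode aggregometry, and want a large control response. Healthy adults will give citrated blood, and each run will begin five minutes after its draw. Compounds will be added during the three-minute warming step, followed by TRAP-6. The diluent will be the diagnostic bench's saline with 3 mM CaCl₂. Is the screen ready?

The plan assumes that a favourite stays best at any setting, although moving the setting can change the order. Diluents take the place of constructs or peptides, and sample age takes that of site or energy. Here the control response would be reduced, leaving less room to see inhibition.

Calcium increases aggregation in rested citrated blood, but at five minutes its TRAP response is about 30% depressed. The plain-saline response is already complete, and appears higher. The mechanism is unknown, as is the crossover time. Amend the plan as follows.

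1. For five-minute runs, mix 300 µL of blood with 300 µL of warm 154 mM NaCl without calcium.
2. Confirm the choice on untreated split samples from several donors, with both diluents at five and 30 minutes.
3. Record every delay, and keep it equal for compounds and controls.
4. If the screen moves to 30–120 minutes, use the calcium diluent.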